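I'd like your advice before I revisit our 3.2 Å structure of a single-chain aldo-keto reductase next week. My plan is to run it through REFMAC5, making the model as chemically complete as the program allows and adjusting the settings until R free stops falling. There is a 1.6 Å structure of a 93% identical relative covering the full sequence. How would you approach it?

Don't let completeness extend to riding hydrogens. Despite needing no extra parameters, they usually cost about half a point of R free when REFMAC5 refines a single chain beyond 3 Å. Skip adjusting the X-ray weight as well, because automatic weighting usually does slightly better. Your relative is more useful, and restraining to it before a separate jelly-body run wins more often than using both together. Set MAKE HYDROGEN NO, run 40 cycles with its ProSMART restraints, then run 20 without them using RIDG DIST SIGM 0.01.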